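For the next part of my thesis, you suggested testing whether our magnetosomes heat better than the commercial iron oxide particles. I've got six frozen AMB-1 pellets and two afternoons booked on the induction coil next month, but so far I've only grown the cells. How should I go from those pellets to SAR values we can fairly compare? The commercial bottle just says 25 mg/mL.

Purify the magnetosomes, measure iron in both materials, and compare them in watts per gram of iron under identical fields. The bottle's 25 mg/mL could mean iron, oxide or total solids.

Process one pellet now to check yield. Sonicate on ice in 20 mM HEPES, pH 7.4, collect magnetically and wash five to ten times. Check chains by TEM, since their arrangement affects heating. If you see whole cells, sonicate and wash again, as their nonmagnetic iron can lower your apparent SAR. Make three independent preparations from the rest if yield allows, and refrigerate them. Measure iron by ferrozine assay or ICP after acid digestion. Aim for 0.5 to 1 mL each at 1 mg Fe/mL, and grow more now if you're short.

On the first afternoon, run matched volumes and concentrations in identical insulated vials, plus a buffer blank. Try around 300 kHz at 10, 20 and 30 kA/m, because magnetosomes may only win at higher fields. Use a fibre-optic probe and record three runs each, resuspending and cooling between them.

Subtract the blank from the slope over the first 20 to 30 seconds, in K/s, multiply by the sample's heat capacity (about 4.18 J/K per mL), and divide by grams of iron. Report field and frequency with each value.

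Use the second afternoon for repeats and samples set in agarose, which better approximates restricted movement in tissue.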